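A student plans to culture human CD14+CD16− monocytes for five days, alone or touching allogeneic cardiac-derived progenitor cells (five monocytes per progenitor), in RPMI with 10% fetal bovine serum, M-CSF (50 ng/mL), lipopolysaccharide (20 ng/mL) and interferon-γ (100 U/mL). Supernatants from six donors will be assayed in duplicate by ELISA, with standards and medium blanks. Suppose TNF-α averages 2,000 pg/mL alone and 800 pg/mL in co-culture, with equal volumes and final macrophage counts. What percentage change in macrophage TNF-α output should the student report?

The arithmetic is (800 − 2,000)/2,000, or −60%, and equal volumes and macrophage counts make further normalisation unnecessary. Reading a supernatant ELISA as output, however, comes from cultures of one cell type. It assumes that only those cells make the cytokine and that its loss and detection are similar between wells.

A second source is the first concern, since lipopolysaccharide and interferon-γ also reach the progenitors. Stromal-type cells generally respond with IL-6 and chemokines but release little TNF-α compared with activated macrophages, and here they start out outnumbered five to one. Any contribution would also make the true suppression greater. Even a generous 100 pg/mL from progenitors would only move the result from 60% to 65%. If they released IL-10 or another inhibitor, the resulting fall in macrophage secretion would be part of the effect under study.

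The second concern is that progenitors could remove TNF-α or shed soluble receptors that hide it from the antibodies. To explain the whole difference, they would have to remove or mask 60% of what would otherwise be measured. Some uptake over five days is plausible, but the more numerous macrophages already bind TNF-α and shed receptors in both conditions, and many sandwich ELISAs tolerate modest amounts of soluble receptor. Reduced secretion, a familiar effect of stromal cells on macrophages, is the likelier main explanation. Recovery of TNF-α added to stimulated progenitors alone would show whether losses matter.

The student should report a 60% decrease in macrophage TNF-α output in co-culture, measured as net accumulation in the day-five supernatant. Co-culture leaves 40% of the control level, and secretion by the progenitors is unlikely to alter that figure appreciably.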